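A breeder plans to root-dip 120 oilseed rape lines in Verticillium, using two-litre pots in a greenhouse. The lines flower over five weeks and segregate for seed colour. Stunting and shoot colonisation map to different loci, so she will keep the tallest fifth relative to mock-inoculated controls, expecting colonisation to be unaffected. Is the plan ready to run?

Model answer: Not quite. The lines are ranked on one score while differing in another property that could feed it, their pace of development. Such rankings favour whichever group has the helpful extra property. In super-resolution microscopy, for instance, a scarce protein gives a noisy image and so probably seems less associated with a membrane than an abundant one.

Here, choosing tall lines might mean choosing early ones, along with whatever colonisation accompanies earliness. In Arabidopsis, slow families can be both more stunted and less colonised, so the healthiest-looking tend to carry more fungus. For rape this is only a suspicion, since worse symptoms can accompany heavier colonisation in Brassica.

Separate loci do not guarantee uncorrelated traits. She should record days to maturity in the controls and measure colonisation at a matched stage. Correlating maturity with relative height and with colonisation, then multiplying the two coefficients, gives the correlation expected through development alone. A positive product warns that her selection could favour fungal spread. She should select for low colonisation separately.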